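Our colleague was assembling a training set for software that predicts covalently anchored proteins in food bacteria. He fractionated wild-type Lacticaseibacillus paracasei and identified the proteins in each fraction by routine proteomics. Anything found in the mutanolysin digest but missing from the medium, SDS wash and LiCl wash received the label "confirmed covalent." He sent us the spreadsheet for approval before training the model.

Labeling by resistance to extraction is customary, but it admits proteins that are merely held tightly. Detergent and salt leave some non-covalent contacts intact, and mutanolysin releases trapped material as the wall falls apart. A protein can pass every one of his filters in a cell that has no sortase. A model trained on these labels could learn to recognize tight binding and report it as covalent anchoring.

He should relabel the entries "tightly wall-associated," then repeat the fractionation with the parent and a derivative lacking all sortases, using equal cell equivalents. Proteins that move into the medium or washes in the derivative can enter the training set as sortase-dependent, even if the move is partial. Those that stay put should be withheld from both the positive and negative sets pending further evidence, such as identification of a peptidoglycan-linked peptide. Neither a sorting motif nor an ordinary protein identification supplies that evidence.

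How often this mislabeling occurs is not well established. The mutant comparison will show him how many of his own labels have support.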